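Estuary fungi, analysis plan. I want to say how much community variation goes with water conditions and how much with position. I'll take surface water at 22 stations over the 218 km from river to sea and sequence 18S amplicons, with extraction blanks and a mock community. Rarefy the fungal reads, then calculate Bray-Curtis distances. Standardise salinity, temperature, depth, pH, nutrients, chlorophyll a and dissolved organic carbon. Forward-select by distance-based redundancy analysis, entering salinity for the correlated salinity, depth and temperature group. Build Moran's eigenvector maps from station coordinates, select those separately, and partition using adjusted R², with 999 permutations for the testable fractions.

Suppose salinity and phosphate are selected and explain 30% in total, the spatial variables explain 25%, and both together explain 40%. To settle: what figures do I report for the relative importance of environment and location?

The separate models explain 30% and 25%, which sum to 55%, but together they explain only 40%. Taking these as adjusted R² values, the overlap is 15%. Environment alone is then 40 − 25 = 15%, space alone is 40 − 30 = 10%, and 60% remains unexplained.

Salinity changes along the estuary, so does its link with position spoil the comparison? No, because the partition puts that link in the shared fraction, which I will leave assigned to neither. Salinity also represents depth and temperature, so I will describe it as that combined gradient.

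I can test each unique fraction by partial distance-based redundancy analysis with 999 permutations. The shared fraction comes from subtraction and has no such test. With 22 stations, a five-point lead is too small to call environment dominant.

I will report that water conditions account for 30% in total and location for 25%, partitioned as 15% uniquely environmental, 15% shared, 10% uniquely spatial and 60% unexplained, with P values for the two unique fractions.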